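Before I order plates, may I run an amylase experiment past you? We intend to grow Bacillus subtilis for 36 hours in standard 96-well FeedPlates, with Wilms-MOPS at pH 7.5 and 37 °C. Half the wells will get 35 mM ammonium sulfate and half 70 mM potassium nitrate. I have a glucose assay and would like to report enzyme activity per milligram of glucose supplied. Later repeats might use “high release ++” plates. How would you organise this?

Give each nitrogen source its own glucose denominator. In standard plates holding cell-free Wilms-MOPS at your pH and temperature, ammonium over roughly 20 mM about halves measurable delivery, whereas potassium nitrate causes no drop. Your sulfate recipe contains 70 mM ammonium, so one shared figure would confuse feeding with nitrogen nutrition.

1. Start with three cell-free wells of each medium, matched for pH and osmolality. Shake for 24 hours at 37 °C, weigh to account for evaporation, and assay glucose. Expect a gap well outside the 10% tolerance between wells, which calls for separate curves.

2. For each curve, load 1 mL of the actual medium per well, leaving out cells and adding 0.2 g/L sodium azide to stop growth. Azide is toxic, so handle and discard it accordingly. Harvest three separate wells at, say, 4, 10, 24 and 36 hours, again correcting for water loss.

3. Fit m = v × t + m0, where m is glucose per well, v is rate, t is time and m0 is the early burst. With ammonium, use the line only under the 13 mg saturation level.

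4. Should conditions change, estimate delivery with m = 0.0933 × Π(v_i/0.0933) × t + 0.901, in milligrams and hours. Π multiplies the ratios, and each v_i is measured with one factor altered from 105 mM ammonium, pH 7.5, 37 °C and 582 mOsmol/L. This covers only standard plates in Wilms-type medium. Measure acidic, ammonium-free versions directly.

5. Verify glucose limitation through almost no residual glucose and a low oxygen transfer plateau after early growth. Say “supplied” in your report, since equality with consumption has yet to be shown. If cultures drop below pH 6.5, generate ammonium or draw it under 20 mM, calibrate the final conditions too.

The ++ silicone is hardly affected by ammonium, pH or osmolality in Wilms-MOPS and has a bigger burst, so calibrate it from scratch. For this run, divide each group's total activity by its own 36-hour glucose mass.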